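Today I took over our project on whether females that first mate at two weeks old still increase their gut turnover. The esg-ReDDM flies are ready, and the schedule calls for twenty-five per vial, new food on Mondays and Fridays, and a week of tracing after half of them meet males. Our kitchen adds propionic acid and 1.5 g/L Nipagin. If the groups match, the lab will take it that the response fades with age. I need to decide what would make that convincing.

Gut turnover responds to microbial stress as well as mating, and the label cannot tell me which produced a new cell. Virgin food is prone to slime, presumably because nothing burrows through it. Stressed controls could therefore catch up with the mated flies, and I would wrongly blame age.

Before starting, I'll watch trial vials of virgins daily under the scheduled conditions. Any mucous film means moving everyone to 3 g/L Nipagin with equal solvent. Support for that dose is informal, so I'll check the film, deaths and egg output myself. Everyone also gets new food at least every other day, including while ageing. I'll record surfaces, discard slimy vials by a prior rule and list discards for each group.

I'll pair tracing with timed phospho-histone H3 counts and compare groups by vial. Virgins should have replaced little in a week. If they have replaced a lot, I'll run both husbandry regimes side by side. If both groups are quiet on clean food, I still need proof of mating, suitable timing, responding young females and a narrow confidence interval.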